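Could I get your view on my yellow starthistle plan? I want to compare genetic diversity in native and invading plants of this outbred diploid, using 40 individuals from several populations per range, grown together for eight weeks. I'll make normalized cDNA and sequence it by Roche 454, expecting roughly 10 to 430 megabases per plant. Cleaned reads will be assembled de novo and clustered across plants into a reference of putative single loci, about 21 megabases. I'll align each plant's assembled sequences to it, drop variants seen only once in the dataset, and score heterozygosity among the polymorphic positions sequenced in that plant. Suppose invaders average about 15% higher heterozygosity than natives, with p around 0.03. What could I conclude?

Let's imagine the 15% turns out to be wrong and work backwards. Growing the plants together limited environmental effects, dropping singletons removed many errors, and scoring only sequenced positions handled missing genes. None of those checks whether we saw both alleles at a position we scored.

Dividing 10 to 430 megabases by our 21-megabase reference gives roughly 0.5-fold to 20-fold coverage, still uneven after normalization. With equally expressed alleles, we see both never with one read, half the time with two, 75% with three and 94% with five. Assembly can then collapse the minority allele into a consensus. Shallow plants will look homozygous, and aligning assembled sequences hides how little evidence supported each call.

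Is that enough? Moving from three reads to four raises detection by about 17%, our whole effect. Depth varies fortyfold, so a modest imbalance between ranges would do it. Purely random depth differences are reflected in the p-value, but any link between range and RNA quality, library batch or sequencing run is not, and nothing here excludes one.

So we could conclude only that more heterozygosity was detected in invaders, and not yet that they are more diverse. We should plot heterozygosity against depth by range, map raw reads back, and compare shared sites downsampled to equal coverage, say ten reads, even though that loses the shallowest plants. If the excess survives, with population accounted for, it supports higher heterozygosity in the sampled invaders. If they were simply sequenced deeper, we should expect it to shrink or vanish.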